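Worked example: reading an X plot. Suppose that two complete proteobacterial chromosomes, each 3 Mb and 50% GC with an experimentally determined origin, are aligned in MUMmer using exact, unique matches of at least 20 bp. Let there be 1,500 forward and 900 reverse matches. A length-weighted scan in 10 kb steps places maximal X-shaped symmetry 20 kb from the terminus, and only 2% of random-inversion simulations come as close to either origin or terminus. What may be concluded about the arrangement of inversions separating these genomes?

First consider whether matches as short as 20 bp could be coincidences. Two 3 Mb sequences offer about 9 × 10¹² pairs of positions, and at 50% GC each pair matches over 20 bases with a probability of about 10⁻¹². That gives roughly ten chance matches per orientation, against 1,500 and 900 observed. Being short and scattered, they would barely affect a length-weighted scan.

Next consider the position. An inversion centred on the replication axis moves a sequence to the opposite replichore while preserving its distance from the origin, and repeated inversions of this kind draw an X. The 20 kb offset is two scan steps, or under 1% of the chromosome, and random inversions come that close only 2% of the time. On a circular chromosome, inverting a segment around the terminus is equivalent to inverting the remainder around the origin, so the two sites define a single axis.

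The inversions separating these genomes therefore tend to be arranged symmetrically about the origin–terminus axis, largely preserving each gene's distance from the origin.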